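A bulky biotin-TEG group on a primer's tail can clean up a library of RNA 5′ ends. Without it, the primer's own sequence appears in false tags, possibly because reverse transcriptase copies to the primer's free end and jumps templates. In general, even a helper reagent can become raw material for misleading products.

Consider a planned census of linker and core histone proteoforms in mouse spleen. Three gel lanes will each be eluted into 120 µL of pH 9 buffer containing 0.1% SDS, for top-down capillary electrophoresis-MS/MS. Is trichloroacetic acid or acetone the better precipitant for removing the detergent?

Here too a helper meets conditions that can transform it, inviting byproducts that resemble data. Acetone stands where the primer stood, and base takes the enzyme's role, probably condensing the solvent into substances that bond to histones. The census would overstate variety and understate each real form.

No blocking group is involved in this remedy; the precipitant must change. Acetone can add +98 Da satellites and leave H1 undetectable, and neither ice nor a short incubation reliably prevents this. Trichloroacetic acid preserves H1 and yields a pellet that redissolves. Add 40 µL of 100% (w/v) stock to each eluate, reaching about 25%, chill for 30 minutes and centrifuge. Confine cold acetone to two rinses of the acidic pellet, then dry it.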